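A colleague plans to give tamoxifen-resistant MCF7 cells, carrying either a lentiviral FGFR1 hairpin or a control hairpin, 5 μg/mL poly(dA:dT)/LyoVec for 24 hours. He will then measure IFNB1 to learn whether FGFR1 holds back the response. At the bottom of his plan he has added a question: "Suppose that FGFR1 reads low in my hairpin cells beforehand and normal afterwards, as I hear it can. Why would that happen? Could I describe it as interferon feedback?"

He should expect that reading. At this dose and time, hairpin-silenced FGFR1 mRNA recovers completely in tamoxifen-resistant MCF7 cells and partly in their T47D counterparts. In control-hairpin cells it stays level, so the controls will give him no warning.

The reason is unsettled, and he should not write that feedback causes it. Interferon might induce FGFR1, or the transfection complex might interfere with silencing. It is also unproven that the returning message yields working protein soon enough to affect IFNB1.

The plan needs the following additions, whichever explanation is right.

1. Grow four groups in each independent experiment: control and FGFR1-hairpin cells, each mock-treated and stimulated.
2. Run FGFR1 RT-qPCR on the very RNA used for IFNB1. A sample taken before treatment cannot show whether the lines still differ at harvest.
3. Subtract the Ct of a stable reference gene from the FGFR1 Ct to get ΔCt. Within each treatment, calculate the fraction remaining as 2^−(hairpin ΔCt − control ΔCt). A fraction that climbs toward 1 after stimulation means that the mRNA difference is closing.
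4. If it climbs, blot for FGFR1 at intervals from the addition of DNA to 24 hours. Include cells given LyoVec alone, to see whether the reagent has this effect without DNA.
5. If the protein returns too, first try an approach that does not use RNA interference, such as a knockout or an acute inhibitor. That is a fresh test of the question, and it may or may not show an effect.

Overexpression cannot substitute for these steps. Extra FGFR1 lowers IFNB1 induction in MCF7 cells, but that shows only that it is sufficient to suppress the response.

My recommendation is to go ahead with the four groups, describe any recovery without assigning a cause, and record an unchanged IFNB1 response as inconclusive if FGFR1 mRNA has recovered.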